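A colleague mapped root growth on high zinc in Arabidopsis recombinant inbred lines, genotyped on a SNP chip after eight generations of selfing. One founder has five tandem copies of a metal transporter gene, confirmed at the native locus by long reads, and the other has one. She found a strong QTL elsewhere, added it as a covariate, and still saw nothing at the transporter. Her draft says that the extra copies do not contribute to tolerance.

The analysis supports only the statement that no haplotype effect was detected. The chip identifies which founder supplied the region, but repeats can be gained or lost while neighboring SNPs stay the same. Locating the array in the founder does not establish its size in the lines. If carriers now average three copies and the others one, a linear effect produces half the expected marker contrast and takes about four times as many lines to detect.

Before revising the draft, she should run quantitative PCR against a single-copy reference on every phenotyped line, ideally using the assayed seedlings, and express the counts per haploid genome. Plotting them by founder haplotype will show whether this array changed at all. If it did not, her scan adequately tests the average effect.

She should then regress root growth on copies, major-QTL genotype and their interaction, reporting a slope and confidence interval for each background, since only one may respond. Repeating the fit among carriers of the amplified founder's haplotype helps separate dosage from linked variants.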